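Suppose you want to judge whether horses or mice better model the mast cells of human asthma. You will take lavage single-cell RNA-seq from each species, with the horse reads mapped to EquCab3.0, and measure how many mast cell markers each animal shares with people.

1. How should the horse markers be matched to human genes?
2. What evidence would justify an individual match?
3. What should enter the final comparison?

1. The usual approach is to match gene symbols, which fails when a symbol names the wrong protein. Under one or more EquCab3.0 annotations, RET stands among the strongest horse lavage mast cell markers, while TPSAB1 and TPSB2 are reportedly absent by name. That RET is likely a tryptase, so matching names could both erase a shared protease and invent a species difference in kinase expression. Verify this entry before matching it.

2. Its protein provides the evidence. Look up all three symbols in the annotation that produced the counts, and align the RET product with human NP_003285.2 and NP_077078.5. Accept it as tryptase if it matches closely, has about 275 residues, retains the His-Asp-Ser triad and is expressed in the cluster marked by MS4A2 and FCER1A. If it is a kinase near 1,100 residues, retain RET and locate tryptase using the human sequences.

3. Use a named tryptase with counts if there is one. Where RET passes the tryptase test, enter "tryptase (annotated as RET)", remove its link to human RET, and compare it at the family level, since the paralogue is unresolved.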